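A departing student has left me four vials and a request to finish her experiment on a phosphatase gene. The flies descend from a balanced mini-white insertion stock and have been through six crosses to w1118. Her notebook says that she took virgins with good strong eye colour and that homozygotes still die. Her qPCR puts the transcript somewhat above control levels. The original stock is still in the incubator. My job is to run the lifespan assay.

Eye pigment reports the position and number of mini-white copies, and it cannot tell me which gene is hit. If the original chromosome held two insertions, her preference for strong colour could have kept a dark stranger and dropped a pale phosphatase allele. The lethality does not reassure me, because a stranger can be lethal too. Raised mRNA is no proof that the gene is hit, as a wrong line need not match wild type.

Before ageing anything, I will amplify across the element-phosphatase junction, alongside an internal transposon reaction and a genomic control, in her line, the original and w1118. If hers gives the internal band without the junction, I start over.

This time I would compare age-matched females every generation, breed each shade apart, and genotype the mothers afterwards. Positive lines could still hold both insertions, so I would continue to a single pigmented shade and test again. The true reduction might be just a quarter, roughly 0.4 cycles. Little is known about how often stocks hide extra insertions, so this remains a suspicion until I see the gel.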